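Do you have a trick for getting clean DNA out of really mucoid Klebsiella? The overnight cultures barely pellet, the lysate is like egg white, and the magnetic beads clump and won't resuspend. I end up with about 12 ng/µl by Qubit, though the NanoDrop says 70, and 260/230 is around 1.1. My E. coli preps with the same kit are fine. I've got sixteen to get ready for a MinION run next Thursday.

The trick is to remove as much capsule as possible before lysis and use fewer cells. Polysaccharide carryover would explain the viscosity, clumped beads and low 260/230. Trust the Qubit, since the NanoDrop also counts RNA and other contaminants.

I would change the prep like this:

- Grow a fresh culture in LB without added sugar and harvest at an OD600 of about 0.5 to 0.8, before it gets thick with slime. Start with 1 to 2 ml.
- Spin at 12,000 to 16,000 g for 10 minutes and pipette off the supernatant, as the pellet will be loose. Wash once or twice in 1 ml of 1 M NaCl, then once in PBS, resuspending thoroughly each time.
- Double the lysis volume, scaling the binding buffer to match. Give proteinase K 30 to 60 minutes at 56 °C and include RNase A.
- Spin out any debris before adding the beads, add an extra wash, and elute in 50 µl without overdrying.

If the beads still clump, switch to CTAB, which removes polysaccharide well. After SDS and proteinase K lysis in about 600 µl, mix in 100 µl of 5 M NaCl, then 80 µl of 10% CTAB in 0.7 M NaCl. Heat at 65 °C for 10 minutes, extract twice with chloroform:isoamyl alcohol in a fume hood, precipitate with 0.6 volumes of isopropanol and wash with 70% ethanol. Add the salt first, because CTAB precipitates DNA below about 0.5 M NaCl. If you can't use chloroform, a bead-beating kit with inhibitor removal, such as PowerSoil Pro, works at the cost of shorter reads.

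Try the washed prep and one fallback on your two worst isolates now, then extract the rest by Tuesday so the DNA can dissolve overnight. Aim for a 260/230 near 2 and a NanoDrop reading within about 1.5 times the Qubit. Rapid barcoding takes about 200 ng in 10 µl, so a clean 20 ng/µl is enough.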